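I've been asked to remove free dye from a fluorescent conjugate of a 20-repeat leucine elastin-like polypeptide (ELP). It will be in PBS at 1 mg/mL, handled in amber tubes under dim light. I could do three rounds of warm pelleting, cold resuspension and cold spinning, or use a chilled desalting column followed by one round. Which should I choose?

Bleaching is the obvious concern, but the tubes and lighting cover it.

What matters more is how often I throw a fraction away. Any product that shares the waste's physical behaviour goes out with it, much as ceramides partly follow fat into the hexane discarded during lipid cleanup. Here undissolved conjugate would leave in every cold pellet, and I might mistake the faint final solution for poor labelling.

I'll take the column and one round. Short, hydrophobic ELPs can stay clumped well below the temperature that assembled them, even where longer chains recover fully. The evidence is mixed across labs, and a dye could change things, so for this conjugate it's only a suspicion. I'll aim below 0.4 mg/mL, since higher concentrations are riskier, keep the time above the transition short, and ice the pellet straight away. Before the cold spin I'll bath sonicate on ice, beginning with 30 minutes. A gel of both fractions from a small trial should show whether it needs more buffer and sonication.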